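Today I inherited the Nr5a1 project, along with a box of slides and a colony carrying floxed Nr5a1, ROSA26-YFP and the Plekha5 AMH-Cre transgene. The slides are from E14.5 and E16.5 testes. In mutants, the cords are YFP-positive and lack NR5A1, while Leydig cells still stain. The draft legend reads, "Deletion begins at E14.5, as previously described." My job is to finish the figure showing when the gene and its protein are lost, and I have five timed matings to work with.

The protein is already gone on the youngest slide, so excision must have come earlier. Both our slides and the cited E14–15 date establish only that it has happened by then. This driver can turn on YFP in essentially all Sertoli cells by E12.5, with NR5A1 lingering until about E13.5.

My matings should therefore go to E11.5, E12.5 and E13.5, with PCR sexing for the youngest embryos. I will include Cre-positive reporter controls with wild-type Nr5a1. Because AMH and SOX9 fade after NR5A1 loss, I will use GATA4 and cord position to find Sertoli cells, leaving out the PAX8-positive rete.

Per embryo, I will count the share of Sertoli cells with YFP, then the share of those without NR5A1. PCR on sorted fetal YFP-positive cells will confirm excision.

Other groups' results are mixed, so I need to see this in our colony. The legend will give an interval for each event. If E11.5 is already fully labeled, it will say "recombined by E11.5," with onset unresolved.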